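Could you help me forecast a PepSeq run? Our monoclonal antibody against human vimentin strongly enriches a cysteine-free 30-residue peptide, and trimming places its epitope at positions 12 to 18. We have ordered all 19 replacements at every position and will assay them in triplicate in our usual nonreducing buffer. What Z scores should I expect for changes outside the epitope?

Predict that the cysteine variants will score below wild type, even at positions 1 and 30. Dimerisation might seem to promise better capture, but a lone cysteine tends to reduce enrichment in this assay. For other flanking replacements, centre your forecast on wild type with wide margins, because individual scores can rise or fall substantially without a consistent amino acid trend.

The evidence covers few antibodies, so calibrate once your reads arrive. Divide each flanking variant's Z by wild-type Z. The median cysteine ratio gives your penalty, and the spread of the other ratios gives your margins.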